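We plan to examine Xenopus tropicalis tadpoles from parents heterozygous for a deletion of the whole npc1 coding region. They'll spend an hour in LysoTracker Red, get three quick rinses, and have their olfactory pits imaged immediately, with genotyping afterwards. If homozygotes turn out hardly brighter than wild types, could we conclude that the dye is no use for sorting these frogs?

Residual protein would normally be the first suspect, but a complete coding deletion leaves the mutant gene nothing to make. What remains untested is time, since you measure only at the end of exposure. Equal amounts of a probe at that point are compatible with very unequal rates of escape afterwards.

Your wild types might match the homozygotes on leaving the bath and then fade well ahead of them, in which case you would be rejecting a workable method. Zebrafish npc1 mutants at three days show just this pattern. They start only slightly brighter, and are picked by olfactory placodes that still fluoresce after two hours in dye-free water.

Whether tadpoles do so needs checking. After rinsing, house them singly in clean medium, in the dark at their usual temperature, and reimage at one, two and three hours with unchanged settings before genotyping. If retention distinguishes them, homozygotes should stay bright as wild types dim, and you can sort at the interval that separates them best.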